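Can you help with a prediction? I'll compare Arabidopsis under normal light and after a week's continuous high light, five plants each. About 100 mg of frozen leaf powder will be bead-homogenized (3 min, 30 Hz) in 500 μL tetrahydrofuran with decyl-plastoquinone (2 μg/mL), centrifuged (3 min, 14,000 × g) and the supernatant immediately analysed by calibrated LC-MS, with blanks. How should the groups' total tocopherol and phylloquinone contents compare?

The compounds start in the chloroplast, where they have different jobs. Tocopherols protect membranes from photo-oxidation and accumulate in thylakoids and plastoglobules under sustained high light. Some are consumed, but over a week synthesis normally outpaces loss. Phylloquinone serves mainly as a photosystem I cofactor, with an additional plastoglobule pool, and has no comparable reason to rise.

During extraction, either could remain in the tissue if five volumes of solvent were insufficient. The leaf contributes roughly 90 μL of water, giving a single phase of about 85% tetrahydrofuran, which is still a strong lipid solvent. It needs to dissolve roughly a milligram of total lipid or less, including only micrograms of the targets, so saturation is remote. Bead milling disrupts the membranes, and the solvent releases protein-bound quinone. After centrifugation, some liquid remains in the pellet, but it has the same concentration as the supernatant, and the internal standard accounts for this and for dilution by leaf water. Hiding a doubling would require recovery to halve specifically in high-light leaves, which is implausible.

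In the extract, tocopherols could oxidize and phylloquinone could degrade in light, but frozen tissue, minutes of handling and immediate analysis leave little opportunity with fresh solvent. At the final calculation, high-light leaves may contain less water per gram, raising both fresh-weight values by perhaps tens of percent. That matters for a small phylloquinone shift, but would not explain a large tocopherol increase.

The high-light plants should therefore contain clearly more total tocopherol, as a rough estimate two- to several-fold more, mostly as α-tocopherol. Phylloquinone should remain broadly similar, with any change much smaller. The extraction as planned should reveal that contrast.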